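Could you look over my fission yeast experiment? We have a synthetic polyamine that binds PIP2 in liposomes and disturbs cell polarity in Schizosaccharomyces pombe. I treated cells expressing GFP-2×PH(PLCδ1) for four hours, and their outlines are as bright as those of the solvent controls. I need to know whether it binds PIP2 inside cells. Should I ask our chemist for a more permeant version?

Hold off on new chemistry. Your probe binds PIP2 tightly and may outcompete the polyamine, so outlines can stay bright even when uptake is adequate. Retest after lowering PIP2 partway.

Express myristoylated PI3K p110α, which converts PIP2 to PIP3, from a regulatable promoter, and build a matching kinase-dead strain. Most importantly, adjust induction until the active enzyme alone gives intermediate labeling. Avoid the CAAX-anchored form, which can leave almost nothing to displace.

Image both strains with and without polyamine, scoring the percentage of membrane-labeled cells among over 100 per group in at least three experiments. Subtract treated from untreated for each strain. Sequestration predicts a larger drop with active enzyme.

Then spot dilutions of probe-free cells expressing the milder, soluble p110α on inducing plates with and without a tolerated dose. The enzyme should be harmless alone, yet make the polyamine more inhibitory than in kinase-dead controls.

This approach rests on neomycin in budding yeast, where probe competition is inferred, so pilot it in your species with neomycin alongside. Measure total PIP2 to distinguish sequestration from depletion.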